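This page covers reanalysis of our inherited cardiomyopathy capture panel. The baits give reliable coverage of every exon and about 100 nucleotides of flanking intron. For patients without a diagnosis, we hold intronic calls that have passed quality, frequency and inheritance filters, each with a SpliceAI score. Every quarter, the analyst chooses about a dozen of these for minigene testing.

1. Run a branchpoint search on all filtered calls, with no SpliceAI requirement. Branchpoint damage can score zero, so even a generous cutoff loses some real defects.

2. Annotate with BPHunter, using both experimental and predicted sites, because experimental maps are incomplete. Keep substitutions and deletions scoring at least 3 that touch a branchpoint or the two bases upstream, in transcript orientation. Check each deletion's entire span.

3. Put whole-motif deletions and changes at the branchpoint or its −2 position first, since these most impair recognition. Favor an intron's only branchpoint, which has no known backup. Do not penalize poor conservation.

4. Separately flag new acceptor dinucleotides between the branchpoint and natural acceptor. Even weak ones can disturb splicing, and the overlap search misses them.

5. Reserve minigenes for both classes beside the usual SpliceAI picks, according to segregation and phenotype fit. Never re-sort the combined list by SpliceAI, which would bury them again.

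6. Confirm that published variants of both classes come through, because sensitivity is uncertain. Review insertions manually, as this search handles them poorly.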